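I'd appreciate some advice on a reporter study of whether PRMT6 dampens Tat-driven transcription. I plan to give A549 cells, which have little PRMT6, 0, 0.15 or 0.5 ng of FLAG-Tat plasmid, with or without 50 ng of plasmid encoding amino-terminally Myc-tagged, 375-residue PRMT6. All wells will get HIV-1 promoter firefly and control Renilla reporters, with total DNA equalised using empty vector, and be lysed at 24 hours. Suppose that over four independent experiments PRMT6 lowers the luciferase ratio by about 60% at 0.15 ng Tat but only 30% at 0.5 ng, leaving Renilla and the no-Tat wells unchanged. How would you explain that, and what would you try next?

Let's check that A549 cells supply what this assay relies on. Tat reporters need human cyclin T1 and CDK9, adequate transfection and a stable reference. A549 cells are human, and although they often transfect less readily than HeLa or 293 cells, only transfected cells give light. With PRMT6 plasmid in at least hundredfold excess, cells receiving Tat should receive it too.

Could Myc-tagged PRMT6 be inactive in this background? That would be a concern after a negative result, but we have a reproducible 60% reduction, so we are not missing an effect. Whether it requires catalysis is a separate question. Unchanged Renilla and no-Tat wells also argue against toxicity or general repression.

Could PRMT6 simply lower Tat production? It would need a substantial, selective effect on the Tat plasmid while sparing both reporters. That is less likely, although measuring Tat would settle it.

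Now we sketch reporter output against active Tat. The curve rises and then flattens as TAR or elongation factors become limiting. Losing active Tat on the steep part costs a lot of signal, while the same fractional loss near the plateau costs much less. We therefore needn't assume that extra Tat overwhelms the enzyme.

Our best reading is that PRMT6 dampens Tat-dependent activation and that more Tat partly overcomes it, probably because the response is approaching saturation. This fits methylation of Tat's arginine-rich region weakening TAR binding, without yet demonstrating it. Next we should run a wider Tat titration with empty vector, wild-type PRMT6 and an equally expressed, catalytically inactive PRMT6. We would expect a rightward shift with the active enzyme only. We should also compare FLAG-Tat levels, scaling up and immunoprecipitating because these doses may be undetectable on a direct blot.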